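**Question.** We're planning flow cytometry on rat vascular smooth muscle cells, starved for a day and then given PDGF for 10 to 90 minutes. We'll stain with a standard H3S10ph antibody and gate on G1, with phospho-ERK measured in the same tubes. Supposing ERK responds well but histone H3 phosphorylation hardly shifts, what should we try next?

**Best answer.** Most people would blame stale PDGF, but a good ERK response would dispose of that.

Consider instead that all your information about the histone comes through one small binding surface. When something sits on or beside such a surface, the target can accumulate without attracting any more probe. Amyloid researchers meet this when fibrils grown with an amphipol polymer scarcely light up their reporter dye, possibly because the polymer coats them.

Your dye equivalent is the S10ph antibody, and the candidate obstruction is dimethylation of lysine 9, which many clones cannot tolerate. In starved human fibroblasts, the measurable rise after EGF can come entirely from tails with that modification. If your cells do likewise, you would wrongly decide that the signal never reaches H3. Reports conflict, and you have a different cell type and instrument, so treat this as a lead to test.

I would next try an antibody against H3K9me2S10ph. Dot 0.5 and 1 µg of unmodified, K9me2, S10ph and dual-modified peptides onto nitrocellulose and test both antibodies. The new one should recognize only the dual peptide, and you'll learn whether your old one misses it. Then repeat the time course with each in parallel tubes, keeping the G1 gate, and compare each mark with its own vehicle control.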